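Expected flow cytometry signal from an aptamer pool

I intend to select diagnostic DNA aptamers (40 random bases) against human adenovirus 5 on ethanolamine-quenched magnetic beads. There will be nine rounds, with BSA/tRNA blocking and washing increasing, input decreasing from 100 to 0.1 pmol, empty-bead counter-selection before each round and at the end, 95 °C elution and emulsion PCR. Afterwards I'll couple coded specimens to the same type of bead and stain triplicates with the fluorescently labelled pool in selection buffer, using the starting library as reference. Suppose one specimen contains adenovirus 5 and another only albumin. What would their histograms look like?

I'll follow a sequence through the selection. To survive, it must stay in solution over empty beads, stick to virus beads through washing, come off at 95 °C and amplify. Heat releases bead binders as readily as virus binders, so could I end up with a pool that recognises the support? That would light up both specimens, since I'm using the same bead type.

For that to dominate, bead binders would have to escape depletion repeatedly yet bind efficiently to the same surface immediately afterwards. They face empty beads before all nine rounds and again at the end. Even a rough 70% removal per pass would penalise them more than a hundred-thousandfold overall, while tRNA and harder washing work against weak, nonspecific sticking. I'd expect a little residual background at most.

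Could sequences instead survive on the blocking BSA and later recognise albumin? Those binding free BSA leave with the washes, and those binding adsorbed BSA are depleted on empty beads, provided I block those alike. Virus binders have the consistent route through, and emulsion PCR limits their loss to faster-amplifying by-products. At staining, they meet virus on the same support in the same buffer, so they should fold and bind as selected.

I expect the adenovirus 5 histogram to shift clearly to higher fluorescence than the starting-library reference, perhaps broadly because virus loading varies between beads. The albumin histogram should stay low, largely overlapping its reference, so the two coded specimens should be distinguishable.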